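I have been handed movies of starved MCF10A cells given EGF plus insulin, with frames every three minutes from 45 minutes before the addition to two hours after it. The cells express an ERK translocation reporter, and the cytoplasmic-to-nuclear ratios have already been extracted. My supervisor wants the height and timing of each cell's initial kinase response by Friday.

The sensor here reads ERK, which settles whether I can use the early frames. With a FOXO1-based Akt reporter, this stimulation would produce a transient even under Akt inhibition, and I would score after the first hour in a window checked with inhibitors. The ERK reporter is specific throughout the response in this setting, so ordinary peak analysis is appropriate. I will subtract each cell's prestimulation median, find its first peak, and report the height and time of that peak, keeping the whole first hour.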